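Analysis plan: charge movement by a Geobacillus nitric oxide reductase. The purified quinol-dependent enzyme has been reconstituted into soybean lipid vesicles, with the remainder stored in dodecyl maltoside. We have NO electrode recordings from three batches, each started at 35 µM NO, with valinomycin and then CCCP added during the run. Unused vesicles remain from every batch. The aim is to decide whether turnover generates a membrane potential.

The existing recordings cannot settle this, because valinomycin can inhibit the reductase directly and hide stimulation, even after CCCP addition. Evidence for this is limited, so we will assay each ionophore, and both together, against solvent on our detergent stock. Fresh vesicles will then receive only solvent or a non-inhibitory protonophore, provisionally 10 µM CCCP, in separate runs. We will divide the uncoupled slope by the coupled slope at one NO concentration within 5–10 µM, since high NO can preferentially suppress uncoupled turnover. A reproducible ratio near 2 will support electrogenicity, subject to donor controls.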